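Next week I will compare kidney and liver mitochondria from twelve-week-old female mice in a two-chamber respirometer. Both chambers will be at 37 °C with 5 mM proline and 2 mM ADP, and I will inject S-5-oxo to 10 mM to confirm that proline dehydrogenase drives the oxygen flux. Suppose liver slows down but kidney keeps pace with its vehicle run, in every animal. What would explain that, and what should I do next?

Most people would remake the stock and repeat the run, then start doubting that kidney uses the enzyme. Fresh stock is unlikely to help, because this pattern occurs with sound reagent. Kidney proline respiration depends on proline dehydrogenase despite showing no detectable response to that dose.

The explanation is still open. The two organs might deal with S-5-oxo differently, or a similarly weak block in each might become visible only in liver flux. Your traces could not distinguish these ideas.

Keep your medium and temperature, and repeat the experiment with tetrahydro-2-furoic acid (THFA), building up to 10 mM against vehicle injections. Expect flux to decline with dose in both organs. Test those doses on succinate alone too, to catch inhibition unrelated to proline. If a preparation fails to respond, compare its enzyme activity with and without THFA, since a negative counts only with an almost complete block under the same conditions.

If THFA lowers kidney flux on proline and spares it on succinate, conclude that the flux depends on proline dehydrogenase, whatever S-5-oxo does.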